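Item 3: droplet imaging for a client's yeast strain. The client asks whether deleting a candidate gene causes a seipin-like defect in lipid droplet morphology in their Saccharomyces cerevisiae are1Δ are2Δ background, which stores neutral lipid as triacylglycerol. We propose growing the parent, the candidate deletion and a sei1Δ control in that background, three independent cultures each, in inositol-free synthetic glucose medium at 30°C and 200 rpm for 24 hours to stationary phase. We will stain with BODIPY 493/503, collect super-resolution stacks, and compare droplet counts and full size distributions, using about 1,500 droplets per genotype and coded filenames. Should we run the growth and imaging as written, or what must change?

The medium is the first thing I want to think about, because leaving out inositol does more than simplify the recipe. It shifts phospholipid synthesis and favours supersized droplets in seipin mutants, where added inositol tends to give clusters of small ones. That works for me here, since it makes the reference phenotype easier to see, and the parent experiences the same shift. If the candidate deletion were an inositol auxotroph, I could be imaging starvation, but nothing suggests that it is, and cultures that failed to grow would be obvious before staining.

The background also does something besides supplying triacylglycerol. Removing both acyltransferases eliminates steryl esters and alters sterol handling. However, Dga1 and Lro1 remain to fill droplets, seipin still matters for packaging triacylglycerol, and all three strains share the deletions. The sei1Δ control will therefore show what a seipin defect looks like in exactly the setting the client cares about. By 24 hours glucose should be spent and droplets plentiful, so modest differences in growth rate are unlikely to mimic that pattern.

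Could the dye mislead me? BODIPY 493/503 reports neutral lipid without distinguishing its classes, which is fine for a question about shape and number. It needs no tagged droplet protein that might itself disturb morphology. It can bleach during a stack, and tightly packed droplets can merge during segmentation, but super-resolution limits the merging, and neither effect is likely to hide supersized droplets or create them in only one genotype.

As for the numbers, droplets within a culture are not independent, but I have three separate cultures per genotype to show reproducibility. Full distributions will preserve a large-droplet tail that a mean could hide, and coded filenames keep expectations out of the scoring.

I would run the growth and imaging as written. I am confident that this comparison can show whether the deletion produces seipin-like droplet morphology in the client's background.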